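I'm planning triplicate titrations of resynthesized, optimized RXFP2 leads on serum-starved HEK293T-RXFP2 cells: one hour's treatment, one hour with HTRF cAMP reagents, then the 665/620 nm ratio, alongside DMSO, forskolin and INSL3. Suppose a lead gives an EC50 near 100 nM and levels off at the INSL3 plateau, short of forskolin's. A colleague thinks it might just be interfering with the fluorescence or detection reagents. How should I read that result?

I start with what an artifact would have to do. This HTRF assay is competitive, so cellular cAMP displaces labeled cAMP from the antibody and lowers the 665/620 ratio. A compound could imitate that by quenching the acceptor, adding signal at 620 nm or disrupting antibody binding. The colleague's mechanism is therefore possible, but it has to be large enough to explain this curve.

At around 100 nM, even a strongly colored compound absorbs roughly a percent of the light or less across a well. The delayed reading rejects ordinary short-lived fluorescence, and the ratio corrects much of any shared attenuation. Optical interference usually appears at micromolar concentrations and keeps growing with dose. Tight binding to a detection reagent could saturate, but it would have no reason to stop just where INSL3 does. Forskolin's larger response also tells me that the shared plateau is not simply the limit of the assay. A ceiling set by the receptor and its coupling explains that match much more easily.

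I also wonder whether the lead could raise real cAMP through another receptor or by inhibiting a phosphodiesterase. The titration alone does not exclude that, but for an optimized, resynthesized RXFP2 lead, matching the natural ligand's maximum by an unrelated route would be another coincidence. Parental HEK293T cells would confirm receptor dependence if that has not already been shown for the series.

I would read the result as real agonism, with an EC50 near 100 nM and full efficacy relative to INSL3 in these cells. Falling short of forskolin does not make it a partial agonist, because forskolin stimulates adenylyl cyclase directly. I would convert the ratios to cAMP with a standard curve before final fitting, normalize to INSL3, and show the colleague the raw 620 nm readings, which I expect to show no suspicious dose-dependent shift.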